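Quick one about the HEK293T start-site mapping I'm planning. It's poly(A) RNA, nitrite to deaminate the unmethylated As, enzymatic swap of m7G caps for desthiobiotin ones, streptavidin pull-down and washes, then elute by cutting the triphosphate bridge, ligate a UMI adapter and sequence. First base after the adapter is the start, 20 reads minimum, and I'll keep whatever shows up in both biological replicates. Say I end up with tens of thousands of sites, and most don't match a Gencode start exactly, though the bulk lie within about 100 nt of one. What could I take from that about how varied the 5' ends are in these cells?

Think about what one of your RNAs goes through. Its start is fixed in the cell, and after lysis its main hazard is breakage, particularly in acidic nitrite. That could make you worry that fragments will pose as new starts. But a break leaves the downstream piece with a hydroxyl or monophosphate end, and neither can accept the replacement cap, which needs a di- or triphosphate. That piece then has to survive the streptavidin washes and come off during an elution that selectively releases capped ends. The upstream piece keeps its original first nucleotide, so breakage mostly costs you length and yield.

A few sticky monophosphate fragments could get through and ligate, and a favoured cleavage site in an abundant RNA could appear in both replicates. To explain your result, though, they would have to supply thousands of reproducible positions with 20 reads each, concentrated near annotated starts. Carryover should spread along transcript bodies, so it is a plausible source of some distant sites and a poor explanation for the bulk.

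Nitrite also changes how the molecule reads, with unmethylated A appearing as G, including at the first position. Deamination doesn't remove that nucleotide, so the coordinate survives. Use conversion-aware alignment and avoid 5' soft clipping, which could otherwise shift starts by a base or two.

I'd take the result as good evidence that capped, polyadenylated RNAs in these cells have much more varied 5' ends than Gencode lists. Pol II commonly initiates at several nearby nucleotides, whereas the annotation gives one start per transcript model. Most of your sites would be alternative starts within known promoters, so don't count each as a new promoter. Report sites per promoter, cluster width and the dominant site's share of UMI-collapsed reads. Those describe steady-state diversity across the cell population, with your cutoff missing rarer starts.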